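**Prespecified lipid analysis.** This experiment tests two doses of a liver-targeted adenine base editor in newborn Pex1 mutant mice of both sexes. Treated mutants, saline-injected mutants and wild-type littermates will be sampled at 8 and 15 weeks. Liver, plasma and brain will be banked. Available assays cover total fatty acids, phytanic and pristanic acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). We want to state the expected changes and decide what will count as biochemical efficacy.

**Predictions.** Each forecast follows the origin and turnover of the pool assayed. We expect approximately zero reduction in C26:0-LPC in liver or plasma, at either dose or age. It is a minor, separately regulated species, so assuming that it follows total C26:0 could make an effective treatment appear to fail.

By 15 weeks, total C26:0 should approach wild type in liver, decline mildly in plasma and remain unchanged in brain, which makes its own. Plasma total C26:1 should fall substantially. Dietary phytanic and pristanic acids should normalize in liver and plasma, as should hepatic C27 bile acid intermediates.

**Analysis.** Efficacy endpoints are hepatic total C26:0, phytanic acid and C27 intermediates, measured in the same animals as LPC. For markers separating age-matched controls, we will report (saline − treated)/(saline − wild type) with bootstrap confidence intervals. Dose and age contrasts will help distinguish slow responses from absent ones.

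**Interpretation.** Unchanged LPC will suggest inadequate correction only if editing, ABCD3, histology and responsive lipids are also poor. Our forecasts rest on short follow-up in one model, so we will not infer that persistence is permanent or benign.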